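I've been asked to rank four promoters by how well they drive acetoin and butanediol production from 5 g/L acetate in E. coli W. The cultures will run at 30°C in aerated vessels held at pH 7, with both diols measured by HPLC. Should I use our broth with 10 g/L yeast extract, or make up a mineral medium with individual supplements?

The usual worry is that acetate consumption turns cultures alkaline, but pH control covers that. What bothers me is that one medium comes already stocked with raw material. A system that has its own supply responds little to more. A purified binding protein can likewise show no stabilisation by its true ligand, probably because it still carries ligand from the cells that made it.

Here the extract can support good growth and nearly the same diol titer with no acetate at all. I would be ranking promoters on their use of extract. Acetate-free controls would tell me so, but subtracting them would leave almost nothing to rank.

Mineral medium it is, then. This much acetate can stall growth, and the known fix, whose mechanism is unexplained, is a single starting dose of about 0.9 g/L aspartate, plus vitamins. I'll put the constructs in a host lacking ldhA and adhE, which helps even aerobically, inoculate washed cells, and rank on summed diols with acetate minus those without.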